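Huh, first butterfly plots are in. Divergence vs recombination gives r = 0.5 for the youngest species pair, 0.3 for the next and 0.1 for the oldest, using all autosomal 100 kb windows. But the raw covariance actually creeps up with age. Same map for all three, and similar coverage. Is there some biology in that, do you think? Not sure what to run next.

Probably, yes. It looks like linked selection in the ancestors. Divergence combines ancestral diversity, which tends to be higher where recombination is high, with substitutions since the split. The first contributes roughly constant covariance, while the second adds variance with age and dilutes r. Your numbers imply that the standard deviation of divergence grows at least fivefold. The creep could reflect a small effect on substitution rate, or just larger ancestral populations.

I'd run these in order:

1. Regress absolute divergence (dXY) on recombination for each pair, bootstrapping chromosomes, and plot slope against mean divergence. A positive intercept with little rise supports ancestral diversity, although three pairs are only suggestive.
2. Inspect the oldest pair's extreme windows. If a few supply most of the variance, check for paralogues and misalignment.
3. Compare within-species diversity with recombination. Linked selection predicts a positive relationship.
4. Add GC, coding density and chromosome length as covariates, since short butterfly chromosomes recombine more per Mb. Then count only A/T and G/C swaps. Losing the creep, in proportional terms, suggests biased gene conversion.
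5. If divergence and recombination both rise at chromosome ends, recompute the covariance for each chromosome's middle half. Fast ends can mask a negative interior covariance that falls with age. Butterflies may not behave this way, so check the sign at several cutoffs.

If any pairs hybridise, check fd too, because introgression tends to lower divergence where recombination is high. An ageing map is a weaker explanation, as alone it wouldn't produce that extra spread.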